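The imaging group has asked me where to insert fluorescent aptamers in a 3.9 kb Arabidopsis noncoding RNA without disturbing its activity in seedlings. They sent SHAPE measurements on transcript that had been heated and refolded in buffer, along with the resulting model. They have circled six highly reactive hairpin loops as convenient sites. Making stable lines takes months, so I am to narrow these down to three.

These loops were reactive in refolded RNA with no plant proteins present. Any of them could still pair with a distant segment in the cell, and an insertion could break that contact. Their model would tend to hide it because reactive bases are penalized for pairing, even during suboptimal sampling.

I will therefore compare full-length folds with and without SHAPE, sampling both with no limit on pairing distance. I will rank long-range helices by probability separately for the shared, SHAPE-only and thermodynamics-only sets, then mark the leading candidates from all three on their drawing. A thermodynamics-only helix stays marked however reactive the loop or convincing its hairpin. My three sites should avoid those marks.

If they want a marked site, we can first test the helix in protoplasts. A compensatory double mutant that clearly beats both singles and their product, as fractions of wild type, would argue for tagging elsewhere.

Support for this precaution is limited, and an unmarked loop is not proven safe. Each tagged RNA needs an activity check before we make lines.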